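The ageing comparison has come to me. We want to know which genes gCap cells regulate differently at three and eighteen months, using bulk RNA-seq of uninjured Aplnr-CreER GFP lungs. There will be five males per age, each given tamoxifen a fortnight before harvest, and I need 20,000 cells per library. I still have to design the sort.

I'll be comparing two pools whose membership depends on a reporter. If it admits more than one cell type, a difference in the mix is indistinguishable from a difference in expression. Should old lungs release relatively fewer capillary cells, for example, venous transcripts would rise and I'd blame gene regulation.

That mix exists with Aplnr-CreER. Some 4% of its labeled cells in sections are arterial or venous, the tiniest vessels may be missed, and labeled venules share Gpihbp1. With sort purity unmeasured, I can call CD31⁺ GFP⁺ cells only gCap-enriched.

I'll begin with live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, then pilot a CD157⁻ Kit-high gate at both ages, with fluorescence-minus-one controls. A useful gate should deplete arterial and venous markers that I haven't sorted on.

There's a complication peculiar to old lungs: gCap cells themselves can turn up Slc6a2 and Vwf, so those alone won't prove carryover. I'll read several other venous markers, including Amigo2, alongside arterial Gja5, and locate Slc6a2 in age-matched sections. If the fractions won't separate, I'll switch to single-cell sequencing and pick out gCap cells computationally.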